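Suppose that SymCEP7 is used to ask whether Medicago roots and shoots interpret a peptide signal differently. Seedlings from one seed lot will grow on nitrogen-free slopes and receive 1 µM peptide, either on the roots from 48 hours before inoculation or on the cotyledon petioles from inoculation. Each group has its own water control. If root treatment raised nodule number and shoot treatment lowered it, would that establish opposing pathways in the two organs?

The design matches what is applied at two sites that differ in accessibility. Equal concentrations outside an organism can produce very unequal concentrations inside it, so an apparent effect of location may really be an effect of dose.

Both treatments here can act on the same receptor, CRA2, in the shoot vasculature. The root endodermis excludes most applied peptide, so the root group probably receives a small internal dose and the petiole group a large one. Opposite outcomes would not establish opposing pathways, and to call the shoot's normal response inhibitory would be wrong.

Indeed, petiole treatment alone produces both outcomes. It promotes nodulation at 10 pM to 10 nM, has no detectable effect at 100 nM, and reduces and delays it at 1 µM, by an unknown mechanism. Retain the staggered starts, which suit slow root uptake and the need to dose shoots by inoculation. Expand the shoot treatment to tenfold steps from 1 pM to 1 µM, testing each against water, because a monotonic fit would conceal the reversal. Include the receptor mutant at 10 nM, where promotion should disappear.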